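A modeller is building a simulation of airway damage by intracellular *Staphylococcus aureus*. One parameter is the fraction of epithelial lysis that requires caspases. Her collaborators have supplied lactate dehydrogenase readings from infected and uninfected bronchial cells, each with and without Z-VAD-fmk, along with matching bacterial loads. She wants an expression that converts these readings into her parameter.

A drug's protection reflects every enzyme it blocks, and Z-VAD-fmk inhibits both caspases and bacterial staphopain A, which drives apoptosis-like epithelial death.

Let V and D be background-subtracted release with vehicle and drug. Then P = 1 − D/V measures lysis prevented through any target. Matching loads cannot eliminate staphopain, since early replication does not need it. Therefore P may overstate her parameter, by an unknown amount, because inhibition is established only for purified enzyme.

She should instead estimate 1 − K/C, where K and C are background-subtracted fractional lysis in equally infected caspase-knockout and control cells.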